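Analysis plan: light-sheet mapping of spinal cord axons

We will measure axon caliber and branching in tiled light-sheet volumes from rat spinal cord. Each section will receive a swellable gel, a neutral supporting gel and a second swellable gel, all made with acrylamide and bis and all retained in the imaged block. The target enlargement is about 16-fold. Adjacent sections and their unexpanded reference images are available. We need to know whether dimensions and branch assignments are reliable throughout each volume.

Dividing by one scale factor assumes even swelling. Direct recasting may undermine that assumption, because unreacted vinyl groups on each gel can bond it to its successor. Neither rescaling nor tile stitching would correct the resulting deformation, so we will address it during preparation.

After the first expansion, and again after the supporting gel sets, blocks will be quenched in monomer-free water with 0.2% ammonium persulfate and 0.2% TEMED, rocking for 2.5 hours at 37 °C. The radicals consume attached groups that washing would leave behind. Two 30-minute water washes, at 37 °C and then room temperature, will clear the initiator each time.

Landmarks will provide R, the enlargement retained when the last gel sets, and S, its subsequent swelling. Calibers will be divided by R × S. Low R will prompt a review of stabilization. Low S will direct attention to bonded networks, excess bis or acrylate quality.

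Because the quench's separate contribution is uncertain, adjacent sections will be processed without it. We will compare scale, residual distortion after registration, thin-axon continuity and fluorescence retention.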